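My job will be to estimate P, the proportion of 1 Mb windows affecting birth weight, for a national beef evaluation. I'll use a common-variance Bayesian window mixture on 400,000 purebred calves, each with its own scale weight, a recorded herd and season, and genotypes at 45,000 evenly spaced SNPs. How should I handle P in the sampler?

Management differences are the obvious worry, but herd and season are recorded, so I can fit them. What makes me pause is counting useful groups among thousands of predictors. When predictors swamp the observations, useless groups can get counted too, probably because they can reproduce noise. With a few thousand cattle and 600,000 SNPs, this model can include nearly every window, which is why P is then taken from a thinned panel.

That seems to need a surplus of markers, though, and I'll have almost nine records per SNP. The imbalance is absent, so I'll estimate P directly on the whole panel. I'll give it a uniform prior and, with w of the W windows currently included, draw it each iteration from Beta(1 + w, 1 + W − w). Recovery is untested at this scale, so I'll report its mean and credible interval after routine checks of convergence and of recovery on a simulated trait.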